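Conditions that suit the most responsive thing you study can make everything else look blank. Immunologists see this with the protein LRRK2. A flow cytometry stain picks it out in human monocytes, yet may show nothing above background in mouse cells. Mice do have the protein, but probably too little for that assay.

Yeast geneticists see it when they score phosphorylation of the kinase Chk1 by a band shift. The normal protein shifts visibly, while a weakly modified mutant seems untouched until it is enriched and probed specifically. Each blank conceals something real below a cutoff.

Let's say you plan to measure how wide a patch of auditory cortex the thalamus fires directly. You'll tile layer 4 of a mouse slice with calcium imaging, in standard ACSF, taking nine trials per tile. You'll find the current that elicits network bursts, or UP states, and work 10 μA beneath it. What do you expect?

You've tuned the test to the network, much as those assays were tuned to human cells and normal Chk1. Less easily driven neurons will stay dark, so expect scattered, flickering cells and probably too narrow a patch. Your cutoff, however, lies in the neurons themselves, so you need more drive.

From the few recordings available, UP states often ignite before direct spiking is recruited, and dialling them away removes your targets as well. Use a current that reliably produces bursts in standard ACSF but none in 4 mM calcium and 4.2 mM magnesium. Check that the early field potential is intact, then measure the patch in that high-divalent solution.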